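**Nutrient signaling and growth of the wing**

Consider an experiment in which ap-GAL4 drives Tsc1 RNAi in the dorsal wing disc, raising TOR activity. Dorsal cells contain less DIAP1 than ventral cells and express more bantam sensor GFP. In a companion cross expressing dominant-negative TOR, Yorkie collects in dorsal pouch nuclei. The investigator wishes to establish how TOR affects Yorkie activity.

Measure several Yorkie transcriptional reporters in both crosses before assigning any direction to the effect. Suitable choices are fj-lacZ, ex-lacZ and a minimal diap1 enhancer, each validated by Yorkie knockdown. Used alone, ex-lacZ may overlook TOR inhibition at 25°C, although it can respond to stronger GAL4 induction at 29°C.

The existing observations mislead in separate ways. Elevated TOR depresses DIAP1 protein and bantam activity without detectably weakening Yorkie. Because both are survival factors, their joint decline may simply reflect a response favoring apoptosis. Reduced TOR increases nuclear Yorkie and lessens its inhibitory S168 phosphorylation, yet enhancer binding and transcription decline.

Where readouts disagree, determine enhancer occupancy by chromatin immunoprecipitation from 150–200 discs per genotype. Normal enrichment at diap1 is merely two- to threefold, making IgG, unrelated-locus and knockdown controls essential.

A claim of Yorkie inhibition requires falling reporters, preferably with lower occupancy and unaffected unrelated genes. Steady reporters favor a Yorkie-independent route, although support for that route remains narrow and its mechanism unknown.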